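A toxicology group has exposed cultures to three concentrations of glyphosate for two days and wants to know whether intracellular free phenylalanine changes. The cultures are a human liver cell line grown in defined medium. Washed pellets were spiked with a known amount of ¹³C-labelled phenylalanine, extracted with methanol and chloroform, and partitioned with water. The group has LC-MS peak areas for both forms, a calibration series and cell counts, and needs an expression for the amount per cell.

Begin with what can contribute to the unlabelled peak. Let P be the original phenylalanine, r the fraction recovered and k the instrument response. If a fraction f of an arogenate pool A converts during preparation, the area is

U = kr(P + fA).

The extra term matters in plants that accumulate arogenate, as can happen after glyphosate treatment. Those samples need partitioning at pH 10 and chromatographic separation of the two compounds. These cells, however, are human. They lack the shikimate pathway and make no arogenate, so A is zero at every dose and U = krP.

A spike of amount S undergoes the same losses and ionisation, giving an area L = krS. Dividing cancels both unknown factors:

P = S × U/L.

Use the calibration series to confirm linearity and adjust for any response difference between the two forms. Then divide P by the cell count and compare doses across independent cultures. The water partition was appropriate, and the existing peak areas can be used as they are.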